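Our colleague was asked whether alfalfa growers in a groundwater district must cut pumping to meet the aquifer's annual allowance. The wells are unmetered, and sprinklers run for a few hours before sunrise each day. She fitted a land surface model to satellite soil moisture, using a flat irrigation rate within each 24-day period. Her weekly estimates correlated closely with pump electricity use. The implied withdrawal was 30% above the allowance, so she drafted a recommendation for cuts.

Rerun the estimate with water applied during the real pre-sunrise hours before recommending anything. A model can hold more moisture under short applications than under an equal flat supply, so a flat-rate fit compensates with additional water. A difference of 0.01 cm³/cm³ can mean a fifth or more of seasonal irrigation. Inflation by about half is plausible, enough to explain the entire exceedance. Correlation with electricity cannot rule this out.

Support for the effect is mixed, so measure it in her model. Divide the equal-water difference in mean overpass moisture, pulsed minus flat, by S = Δmoisture/Δirrigation, obtained by varying the total.

For the rerun, check offsets over dryland fields and draw about 100 amounts per window, balanced around likely use. Weight them by exp(−Σ(observed − simulated)²/(2σ²)), with σ the observation error standard deviation. Normalize, remove precipitation from the weighted mean input, and resample states. Verify seasonal bias on synthetic data under both schedules.

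Convert the results to withdrawals across plausible sprinkler hours. If that range straddles the allowance, these data cannot establish an exceedance.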